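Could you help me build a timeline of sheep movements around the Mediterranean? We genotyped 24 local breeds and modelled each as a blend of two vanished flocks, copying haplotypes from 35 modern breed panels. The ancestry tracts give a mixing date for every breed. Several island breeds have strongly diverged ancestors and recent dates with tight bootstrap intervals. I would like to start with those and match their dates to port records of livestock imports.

Before visiting the archives, establish which dates deserve matching. They depend on tracts that the model can resolve only when modern panels distinguish the vanished flocks. Strong ancestral divergence is little assurance of that, and bootstrapping won't expose unsuitable donors.

1. Reassemble flocks a and b from their most probable segments, omitting breeds with a negligible minor share.

2. Compute each flock's Weir–Cockerham Fst, F, to every panel p. Use locus-specific counts, and pool numerators and denominators before division.

3. Order breeds by Rst, the panel average of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

4. For those ranking lowest, check whether one panel is the closest relative of both flocks. Above all, re-estimate their dates independently, for example from admixture linkage disequilibrium decay. Such fits can look precise while placing the event much too late.

5. Anchor the timeline on dates that agree, and mark the others as unresolved.

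Rst follows expected tract accuracy better than source Fst does, but only loosely. Its link to dating errors is thinly documented, so let the independent dates guide your decision.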